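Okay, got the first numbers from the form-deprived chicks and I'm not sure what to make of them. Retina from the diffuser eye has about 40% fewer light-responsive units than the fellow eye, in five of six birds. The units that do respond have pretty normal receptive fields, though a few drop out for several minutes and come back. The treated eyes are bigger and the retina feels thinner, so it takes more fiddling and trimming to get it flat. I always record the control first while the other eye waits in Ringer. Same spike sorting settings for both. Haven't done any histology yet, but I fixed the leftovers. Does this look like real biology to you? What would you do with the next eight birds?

I wouldn't call it biology yet. The treated eye always waits longer and gets more handling, and either could cost you 40%. Units that vanish and return suggest unstable contact, marginal tissue health or spreading depression, a silencing wave that cut corners and folds can trigger in chick retina. Check whether dropouts travel across the array at a few millimetres per minute. Enlarged eyes can have lower cell density, but stretch alone is unlikely to explain that much.

For the next eight, record the treated eye first in four, randomly assigned and blinded where possible. Take equally sized, rounded pieces from matching locations that never folded, going smaller rather than cutting relief slits. Log waiting and handling times. If the deficit follows order, it's the wait.

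Compare spike amplitudes and the fraction of units responding, bird by bird. Fewer, smaller spikes suggest contact, while healthy spikes with a lower responsive fraction in both orders, without waves, favour biology.

Meanwhile, count ganglion cells in the leftovers. Normal density would argue against stretch or cell loss.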